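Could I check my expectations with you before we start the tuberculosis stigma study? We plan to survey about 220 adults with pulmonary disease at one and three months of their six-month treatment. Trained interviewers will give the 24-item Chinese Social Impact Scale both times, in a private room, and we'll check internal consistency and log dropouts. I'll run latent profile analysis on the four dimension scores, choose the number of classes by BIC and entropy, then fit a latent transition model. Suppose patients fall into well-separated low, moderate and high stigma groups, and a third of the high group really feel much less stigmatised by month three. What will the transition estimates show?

The model estimates each patient's chance of being in a given class at month three, conditional on their class at month one. My first thought is whether regression to the mean could masquerade as improvement, since some people score high just by chance. That would matter if the classes overlapped heavily. Yours are well separated, though, and the model allows for measurement error, so ordinary score fluctuations should produce few false moves. Using the same scale and setting helps too, and holding the profile means equal across visits, as you normally would when that fits, keeps “high” meaning the same thing.

Then there is precision. If roughly 60 of your 220 patients start in the high class, about 20 would improve. That gives a standard error near 0.06, or a 95% margin of roughly 12 percentage points, a little wider with some dropout. It is enough to see the movement clearly, although the split between the two destinations will be less precise. People who feel much less stigmatised should cross into a lower class, with the size of their improvement determining which one.

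So I'd expect the estimates to recover the real change. The probability of staying high should be about 0.67, and the high-to-moderate and high-to-low probabilities should sum to about 0.33, with an interval of roughly 0.21–0.45. Unless similar numbers move upwards, the high-stigma class will be smaller at month three.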